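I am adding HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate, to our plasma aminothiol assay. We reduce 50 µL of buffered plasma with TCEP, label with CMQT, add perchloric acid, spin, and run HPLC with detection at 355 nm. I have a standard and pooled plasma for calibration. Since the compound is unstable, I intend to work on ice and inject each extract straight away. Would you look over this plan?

Change what happens after the acid, because prompt injection would miss most of your HPPTCA. Its sulfur sits in a ring and escapes the brief labelling at neutral pH. Acid probably opens that ring, allowing the remaining CMQT to form a stable derivative over several hours.

Keep your reduction, add 10 µL of 0.1 M CMQT, and wait five minutes. Add 10 µL of 3 M perchloric acid, then leave the tubes at room temperature for five hours before spinning. Avoid ice, neutralization and reagent cleanup during this period. The HPPTCA peak will rise and then remain steady for at least two days, while cysteine hardly moves.

Give your spiked plasma calibrators the same wait, since running them early would inflate the results of fully reacted samples. Save your haste for the unlabelled stock, which should be kept dark at 4 °C and used within four hours.

The timing rests on a single laboratory's experience. Follow one extract hourly and again the next day, and schedule all injections where its response is flat.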